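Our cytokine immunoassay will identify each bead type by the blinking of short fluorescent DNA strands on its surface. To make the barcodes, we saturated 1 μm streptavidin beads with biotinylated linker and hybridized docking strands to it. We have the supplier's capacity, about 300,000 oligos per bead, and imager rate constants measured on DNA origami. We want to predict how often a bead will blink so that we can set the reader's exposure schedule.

Blinks come only from sites an imager can reach. Beads assembled this way may offer just hundreds, about a thousandth of capacity, so derive the number from the blinks themselves.

One accessible site receives about n = k_on × c × t visits at imager concentration c over time t. With k_on = 10⁶ M⁻¹ s⁻¹, 400 pM for 40 minutes gives n = 0.96. Therefore N sites produce E ≈ Nn events, and N ≈ E/n.

To obtain E, record whole beads with inclined illumination and an astigmatic lens, since TIRF sees only their undersides. Isolate each bead's localizations with DBSCAN and merge consecutive-frame localizations into events, splitting those farther apart than the mean lateral uncertainty.

Because some sites are missed and others revisited, simulate E across a range of N using your binding and off-rates, then invert that curve for each bead. The answer should hold for half the movie, and noncomplementary beads should give far fewer events.

Predict blinking as N × k_on × c, keeping the same origami on-rate. The shortfall is known from only one bead product, so measure yours.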